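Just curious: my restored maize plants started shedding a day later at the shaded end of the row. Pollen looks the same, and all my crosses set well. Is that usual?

Yes, that's quite usual. Shaded plants stay a little cooler and get less light, so they often reach pollen shed a day or two later. With normal-looking pollen and good seed set, there's no reason to suspect a problem with restoration.

You needn't change anything, but two things may be handy for future crosses:

- Shaded tassels often dry off and start shedding later in the morning, so collect from the sunny end first.
- Shade can delay silks more than tassels, so check those ears for an extra day or two before giving up on them.

If you ever score fertility on a fixed date, revisit that end a few days later so that a slow plant isn't recorded as sterile. Otherwise, enjoy the slightly longer pollination window.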